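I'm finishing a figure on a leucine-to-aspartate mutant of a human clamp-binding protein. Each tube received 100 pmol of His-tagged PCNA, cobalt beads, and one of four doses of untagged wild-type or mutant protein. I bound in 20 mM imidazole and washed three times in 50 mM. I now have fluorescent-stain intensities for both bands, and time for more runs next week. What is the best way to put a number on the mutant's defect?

Compare the background-subtracted amounts of partner recovered from your fixed 100 pmol input, and show recovered PCNA in a neighboring panel. Under these washes, a partner that binds may keep extra PCNA on the beads. A partner-to-PCNA ratio would then penalize wild type and understate your defect.

Next week, run independent replicates containing PCNA by itself and all four doses of each partner with and without PCNA. Use the same bead volume, wash routine and fraction loaded throughout. Calibrate each protein against its own standards on every gel, then work out these values in pmol for each dose:

Bound partner = partner with PCNA − partner without PCNA.

Relative binding = bound mutant / bound wild type.

I can't predict whether your pair affects retention. A reproducible trend in PCNA recovery with dose or variant rules it out as a normalizer, whereas agreement with PCNA by itself permits it. Computing both versions will show how much is at stake.

Avoid calling the result an affinity, and back it up with a biotin-based capture.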